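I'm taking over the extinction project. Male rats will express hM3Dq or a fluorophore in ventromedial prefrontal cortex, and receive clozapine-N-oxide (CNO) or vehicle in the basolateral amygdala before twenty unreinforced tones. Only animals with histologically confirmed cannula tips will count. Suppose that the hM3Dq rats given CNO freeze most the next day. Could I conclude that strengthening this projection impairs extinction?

Missed placements are the obvious worry, but the histology rule deals with those.

What bothers me is that "strengthening" rests on what the receptor does somewhere else. A signal that excites one compartment needn't excite another, because its targets differ. My expectation comes from cell bodies, and my drug lands on axon endings. If their output drops, I would be blaming extra freezing on too much transmission when there was too little.

At this very synapse, activating terminal hM3Dq can cut evoked currents in slices by about a third. Nobody knows why, the behavioral effect is untested, and other labs' results are mixed. So freezing alone couldn't support my conclusion.

I'll first prepare rats with channelrhodopsin plus hM3Dq, and others with channelrhodopsin alone. After six weeks I'll record light-evoked currents in amygdala slices, comparing five baseline minutes with the last five in 10 μM CNO. I'll write "strengthening" only if there is an increase confined to the hM3Dq group.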